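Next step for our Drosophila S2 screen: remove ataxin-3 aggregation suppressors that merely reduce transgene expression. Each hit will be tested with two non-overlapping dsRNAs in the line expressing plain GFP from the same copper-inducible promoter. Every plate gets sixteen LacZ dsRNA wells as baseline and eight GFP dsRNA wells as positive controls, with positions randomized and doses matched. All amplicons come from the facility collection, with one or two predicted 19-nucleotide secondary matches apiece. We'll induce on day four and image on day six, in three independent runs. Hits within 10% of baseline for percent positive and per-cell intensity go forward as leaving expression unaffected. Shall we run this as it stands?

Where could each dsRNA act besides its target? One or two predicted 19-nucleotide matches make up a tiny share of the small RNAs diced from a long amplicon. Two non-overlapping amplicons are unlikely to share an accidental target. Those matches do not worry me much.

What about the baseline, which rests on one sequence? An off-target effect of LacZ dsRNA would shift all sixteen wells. It comes from the same collection, so it too has one or two predicted matches, and it has no partner amplicon to expose them. If one silences a gene needed for reporter expression, the baseline falls. Hits that lower expression just as much would then pass as harmless, in all three runs.

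Would a modest shift matter? Suppose LacZ gave 80% of the neutral signal. Your cutoff would sit at 72%, so a 10% tolerance would admit a 28% loss. I cannot say that this amplicon is biased, but nothing on the plate would establish it either way.

How should it be checked? Add mock wells without dsRNA to every plate, along with a second, unrelated control dsRNA at the same dose. Choose one with no 19-nucleotide match to fly transcripts on either strand. Induce all wells identically. Across the three runs, estimate each control's ratio to mock, with a confidence interval, for both percent positive and per-cell intensity.

If all agree well within 10%, keep LacZ. If only LacZ is low, replace it with the clean control. If both dsRNAs are equally low, suspect a general effect of treatment and keep the dose-matched baseline.

So do not run it quite as it stands. Add those two sets of wells before reading a match to LacZ as unaffected expression.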